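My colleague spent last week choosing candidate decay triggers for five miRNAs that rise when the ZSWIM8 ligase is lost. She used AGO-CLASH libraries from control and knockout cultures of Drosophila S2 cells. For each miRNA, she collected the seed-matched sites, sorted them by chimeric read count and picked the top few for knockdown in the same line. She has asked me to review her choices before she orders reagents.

Her ranking is reasonable, and she should place the order. Sorting by count causes trouble in mammalian libraries, where ordinary targets often outnumber triggers in reads. There, one would filter on pairing and conservation, then rank by the binding energy of the miRNA's 3′ region.

Her libraries come from cultured fly cells, where triggers are often among the most abundant chimeras for their miRNA. Fly triggers can also sometimes work with little 3′ pairing, so strict mammalian filters could remove a site she wants.

She can continue with the usual validation. Two independent knockdown reagents should each raise the miRNA while leaving its passenger strand unchanged. She should then delete the endogenous site and compare the deletion with and without Dora, the fly ZSWIM8. A further rise on losing Dora would suggest an additional trigger.

Experience with these rankings varies among labs, so it is worth a few minutes to see whether established fly triggers sit near the top of her own lists.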